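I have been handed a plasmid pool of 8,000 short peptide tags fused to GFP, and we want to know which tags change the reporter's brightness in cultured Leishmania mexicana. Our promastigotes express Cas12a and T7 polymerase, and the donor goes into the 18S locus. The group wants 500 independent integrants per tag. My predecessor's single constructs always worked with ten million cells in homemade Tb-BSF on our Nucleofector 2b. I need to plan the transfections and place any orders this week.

I need four million transfectants. Even with Cas12a cutting, Tb-BSF gives only about one per 2,000 cells, which means 800 routine transfections. Lonza's Basic Parasite Nucleofector kit should add roughly 20-fold on the same program, reaching about 1%, so four dense cuvettes should do. I'll order eight. Each kit cuvette gets 10⁸ cells in 100 µL of kit reagent, plus 10 µg each of linearized donor and 18S crRNA template in 20 µL of water, pulsed once on X-001. The kit's advantage rests on limited evidence, so I'll check a pilot by limiting dilution.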